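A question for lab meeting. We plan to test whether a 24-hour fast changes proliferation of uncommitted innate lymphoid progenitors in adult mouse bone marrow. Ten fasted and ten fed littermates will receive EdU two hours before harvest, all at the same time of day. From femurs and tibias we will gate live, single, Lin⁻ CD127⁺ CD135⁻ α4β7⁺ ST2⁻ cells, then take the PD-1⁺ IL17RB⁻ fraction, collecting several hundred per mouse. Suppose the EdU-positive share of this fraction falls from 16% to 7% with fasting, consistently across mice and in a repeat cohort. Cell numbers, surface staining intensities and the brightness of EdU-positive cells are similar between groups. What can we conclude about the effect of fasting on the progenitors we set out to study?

A fall from 16% to 7%, consistent across mice and repeated in another cohort, is unlikely to be counting noise. With several hundred cells, I would be comparing roughly fifty labeled cells with twenty per animal, across ten animals a group. Littermates and a shared harvest time take care of the obvious background and circadian differences.

What matters next is whether the gate holds the intended cells. The broad Lin⁻ CD127⁺ CD135⁻ α4β7⁺ population in adult marrow contains many ILC2-lineage cells, so treating all of it as uncommitted would mislead. Excluding ST2 alone could still leave immature committed cells. Here, however, PD-1 positively selects the progenitor compartment, and excluding IL17RB removes cells already turning toward ILC2. Those markers suit adult mouse marrow. They do not prove every cell multipotent, but I see no obvious large contaminant.

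Markers defined in fed animals could behave differently during a fast. Glucocorticoids can raise CD127, and circulating lymphocytes can move into marrow. But mature T cells should be removed by the lineage stain, and similar cell numbers and staining intensities argue against a substantial influx or drift across gates. A balanced replacement by identical-looking quiet cells is possible, though nothing here points to it.

Fasting might also alter EdU delivery or nucleotide pools. If poor labeling were hiding more than half the replicating cells, I would expect the remaining positives to be dimmer, and they are not. Nor do unchanged numbers contradict reduced proliferation, since one day is short and pool size also depends on differentiation, death and exit. A two-hour pulse mainly reports the share of cells in S phase, so it cannot distinguish a longer G1 from entry into quiescence.

I would conclude that a 24-hour fast reduces proliferation of phenotypically defined uncommitted innate lymphoid progenitors, cutting the fraction synthesizing DNA by a little more than half. I would state the gate alongside that claim and would not hold it back for further experiments. I am quite confident in this reading, which leaves open whether the effect is direct and whether later ILC output changes.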